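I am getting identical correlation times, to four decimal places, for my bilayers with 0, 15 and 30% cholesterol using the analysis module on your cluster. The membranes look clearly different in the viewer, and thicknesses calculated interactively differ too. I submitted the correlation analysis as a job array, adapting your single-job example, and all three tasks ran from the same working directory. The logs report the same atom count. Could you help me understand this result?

Most likely all three results come from one trajectory or one output file. Different cholesterol contents should normally give different atom counts, so I suspect the input path from the single-job example is still hardcoded, or the array index never reaches the command.

Compare the input paths in the logs, and check the logged atom count against each system. If it counts only selected atoms, a match could be innocent. If the paths are right, the tasks probably overwrote a shared output or reused a cached intermediate.

Give each task its own clean directory, pass absolute topology and trajectory paths chosen by the array index, and print them to the log. First run the 30% system alone as a check. If it still matches, send us the script and logs.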